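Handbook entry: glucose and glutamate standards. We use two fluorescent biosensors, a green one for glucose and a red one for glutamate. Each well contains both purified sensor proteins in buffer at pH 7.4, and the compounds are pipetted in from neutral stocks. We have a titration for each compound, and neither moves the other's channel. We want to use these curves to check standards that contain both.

In living cells, fluorescence reflects uptake and metabolism, so a co-substrate that cannot become the ligand and gives no signal alone can still amplify a precursor's signal. Quinate does this to benzoate-fed muconate sensors in *Corynebacterium glutamicum* ΔcatB. These wells contain purified proteins and no metabolism, so ordinary calibration applies.

1. Subtract the buffer blank, because background adds to both channels.
2. Fit each titration separately, since each protein binds its ligand directly.
3. Read the mixtures from those curves, diluting any near saturation, where brightness barely tracks concentration.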